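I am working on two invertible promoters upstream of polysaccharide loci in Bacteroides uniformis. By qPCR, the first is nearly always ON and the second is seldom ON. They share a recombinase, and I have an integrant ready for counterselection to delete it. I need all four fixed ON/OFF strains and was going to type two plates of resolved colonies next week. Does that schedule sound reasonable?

Those colonies will probably be almost all ON/OFF, because deletion preserves the prevailing state. Keep one confirmed deletant and mate in a replicating shuttle plasmid expressing the recombinase. Supplied this way, the enzyme can make scarce orientations common. That is not established for every recombinase, so check by qPCR that both switches are well mixed. Then subculture without drug, patch for sensitivity, and type the cured colonies. Thirty give about a 95% chance of catching a combination present at 10%. Confirm by PCR that your keepers lack plasmid and recombinase.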